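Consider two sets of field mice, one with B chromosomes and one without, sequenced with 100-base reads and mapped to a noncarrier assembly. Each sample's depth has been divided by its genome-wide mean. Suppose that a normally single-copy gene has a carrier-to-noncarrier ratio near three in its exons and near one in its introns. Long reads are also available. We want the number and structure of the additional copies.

The customary inference is that an intron ratio of one means the copies lack introns, but this assumes that all their reads align.

Let there be n extra copies, whose reads align with relative efficiency m. Noncarrier depth is proportional to 2 and carrier depth to 2 + nm, so R = 1 + nm/2.

In conserved exons, m is near one, giving n ≈ 2R − 2, or four here, provided noncarrier coverage is sound. In introns, R ≈ 1 requires only that nm ≈ 0. Either the introns are absent, or they are too divergent to align. Depth cannot distinguish these solutions.

We must therefore raise m by mapping long reads with a genomic aligner. Carrier excess extending through variant-rich introns indicates complete duplicates.

For retrocopies, however, long reads must jump intron-sized gaps, so standard settings can drive m toward zero. Separately realign candidates, including clipped and unmapped reads, with splice-aware GMAP. Direct exon joins support retrocopies.

Both failures are known only from fish examples, with no measured divergence threshold, so verify the structure in additional mice.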